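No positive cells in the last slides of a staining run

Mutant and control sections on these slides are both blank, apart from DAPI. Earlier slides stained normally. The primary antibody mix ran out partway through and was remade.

The remade primary mix is the likeliest cause. Both genotypes went blank while earlier slides worked, which points to antibody being left out, taken from the wrong tube or overdiluted. Check that the failures begin exactly where the new mix started, then check the calculation, the diluent and the vial, including its host species. A microliter of stock is easily lost in pipetting, and a newly opened aliquot could also have been bad.

If the failures do not line up with the new mix, consider whether the last slides missed the secondary or dried out while waiting. Drying usually leaves patchy background and bright edges, whereas a missed secondary leaves a very clean section. If the mix contained several primaries and all failed, a single bad aliquot is unlikely, so suspect plain diluent or the secondary step. View a good slide at the same microscope settings to exclude an imaging problem.

The blank slides can probably be rescued. Remove any sealant, soak them in PBS until the coverslips slide off unaided, wash three times for five minutes and reblock for 30 to 60 minutes. Apply fresh primary at the usual dilution overnight at 4°C, ideally from the aliquot that worked, followed by fresh secondary. Any antigen retrieval already done should not need repeating.

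Try this first on one blank control slide alongside a spare section known to be positive. If both stain, restain the rest. If only the spare stains, the blank sections are probably damaged or missed retrieval, so repeat that step or use new ones. If neither stains, replace the primary aliquot, then the secondary.

Rescued slides are usually fine for identifying positive cells, but intensity comparisons need fresh mutant and control sections stained together. Next time, spin down the antibody, make one mix with 15 to 20% extra, and alternate genotypes through the run.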